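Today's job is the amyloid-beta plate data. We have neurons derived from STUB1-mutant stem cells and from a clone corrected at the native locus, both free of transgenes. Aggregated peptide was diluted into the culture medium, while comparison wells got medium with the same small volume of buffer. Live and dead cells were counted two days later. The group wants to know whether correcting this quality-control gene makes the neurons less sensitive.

I'll divide each line's viable fraction with peptide by its viable fraction with buffer, then compare those ratios across independent differentiations. I would hesitate if my reference wells had to express a tag or a supposedly harmless protein. That load can selectively kill cells with poor proteostasis, lowering their denominator and disguising a rescue. These neurons carry no transgene, though, and the peptide arrives from outside. The buffer wells already give me a baseline with no expression burden, so ordinary percent-of-vehicle survival answers the question.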